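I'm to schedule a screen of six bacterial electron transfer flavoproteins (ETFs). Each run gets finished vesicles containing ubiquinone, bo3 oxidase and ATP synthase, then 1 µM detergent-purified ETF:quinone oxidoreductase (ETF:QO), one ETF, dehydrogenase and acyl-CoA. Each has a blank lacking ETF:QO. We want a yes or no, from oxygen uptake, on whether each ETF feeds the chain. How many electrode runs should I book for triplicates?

Reduced flavins can react directly with oxygen, but the blanks cover that.

I do notice that we're measuring partway along a process, and early steps can look healthy while later ones fail. Added to finished vesicles at this concentration, ETF:QO passes electrons yet impairs ATP synthesis, probably through proton leak. If I needed ATP, I'd incorporate it before detergent removal.

But I can only be misled if my claim reaches beyond the step I measure, and mine stops at electron transfer. These vesicles may well leak. That won't stop a working ETF from delivering electrons, or make an inactive one deliver them.

So I'll add ETF:QO directly, as planned. Six ETFs in triplicate make 18 runs, and their blanks make another 18. I'll book 36 and score each ETF against its blanks.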